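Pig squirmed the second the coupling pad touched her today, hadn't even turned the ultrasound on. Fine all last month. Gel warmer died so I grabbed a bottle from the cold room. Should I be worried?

Probably not. Cold gel is by far the likeliest explanation: she reacted on contact, the ultrasound was off, and a bottle from the cold room is a nasty surprise for a pig who's used to it warm.

For next time:

- Stand the closed bottle in water at about 37 to 40 °C for 15 to 20 minutes, and warm the pad in a sealed bag alongside it if it tolerates that. Skip the microwave, which makes hot spots.
- Test a blob on the inside of your wrist. It should feel neutral or just warm.
- Rest your hand on the site first, then bring the pad in gently while she has a treat. She may flinch once in anticipation, so give her a few rewarded touches before you start.

If she settles with warm gel, you have your answer and can carry on as normal. Until the warmer is replaced, keep tomorrow's bottle out at room temperature and bring it to the pen in an insulated mug of warm water. Storing it nozzle down also helps keep air out of the gel.

If she still pulls away, look at the skin for a scrape, bite or clipper rash, press gently with a warm, dry hand, and check that the pad has no rough edge and the bottle is your usual gel. If the spot is tender, red or swollen, or she's off her food, hold off and ask the vet to look.

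If you went on to collect data today, note the cold gel and the squirming in the log, in case that session looks different later.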